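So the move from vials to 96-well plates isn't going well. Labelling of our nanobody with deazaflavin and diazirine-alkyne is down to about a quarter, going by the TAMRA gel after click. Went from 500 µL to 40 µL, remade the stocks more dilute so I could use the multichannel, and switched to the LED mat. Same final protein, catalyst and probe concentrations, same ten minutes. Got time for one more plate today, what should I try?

If those dilute stocks are in DMSO, my first bet is the extra solvent, since illuminated deazaflavin converts it to dimethyl sulfone and decomposes faster as a result. About 2% is fine, but there's no established cutoff and it may not explain the whole drop. Make a master mix in buffer from concentrated stocks, matching the vials' DMSO percentage, and multichannel that. The next suspect is weaker light, so check the mat's wavelength matches and use a clear-bottomed plate directly over the LEDs.

Run old and new DMSO levels at 40 µL for 10 and 30 minutes, in duplicate, moving finished samples into dark tubes. Put 40 µL of each mix under the old lamp too, alongside an original 500 µL vial, and load equal protein on one gel.

If less DMSO rescues it, keep the master mix. If time or the lamp does, irradiate longer. If only the vial works, suspect adsorption or oxygen and use fuller, sealed, low-binding wells.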